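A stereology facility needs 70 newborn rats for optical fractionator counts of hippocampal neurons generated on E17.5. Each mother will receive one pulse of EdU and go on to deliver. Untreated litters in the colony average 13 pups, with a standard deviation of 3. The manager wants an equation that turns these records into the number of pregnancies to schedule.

Consider a pregnancy that would ordinarily yield L pups. EdU enters embryonic DNA and can harm cells during subsequent divisions, so only a fraction r of those pups arrives alive. The treated mean is therefore m = Lr. Using the colony average silently assumes r = 1, which can fail after a single pulse above about 25 mg/kg.

Summing n independent litters with standard deviation s gives a mean of nLr and a standard deviation of s√n. Under a normal approximation, obtaining N pups about 95% of the time requires:

nLr − 1.645s√n ≥ N.

With r = 1, this facility needs seven pregnancies. With a hypothetical r = 0.5 and unchanged s, it needs fourteen.

Because n scales roughly as 1/r, the best move is to protect r by lowering the dose. At 10 to 25 mg/kg, r stays near one and neurons are still clearly labeled. Choose 25 mg/kg and schedule seven pregnancies in stages. How steeply r falls at higher doses is poorly known, so measure it in a pilot before using one, entering lost litters as zeros.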